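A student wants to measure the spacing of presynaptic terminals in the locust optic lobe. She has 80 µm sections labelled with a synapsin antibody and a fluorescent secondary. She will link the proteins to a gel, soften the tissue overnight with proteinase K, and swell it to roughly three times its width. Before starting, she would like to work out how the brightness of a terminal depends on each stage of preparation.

Suppose a terminal of volume V carries N fluorophores, and a fraction f survives gelation and digestion. After linear expansion by E, its label density is fN/(VE³). For E = 3 and an illustrative f of one half, that is 1/54 of the starting density, so a single staining can easily be too dim.

The E³ term is the price of resolution, but the numerator can be increased. Digestion may leave reachable epitopes and anchored primary fragments. If new antibodies deposit M fluorophores on these, density becomes (fN + M)/(VE³), a gain of 1 + M/(fN). Expanding immediately forfeits M.

She should therefore wash out the protease with PBS, repeat the primary at its original dilution for two days at 4 °C, wash, repeat the secondary at 1:250 for two more days, wash and expand.

M cannot be predicted, and the supporting evidence is qualitative. She can estimate the gain from once-stained and twice-stained gels of one brain, comparing background-subtracted mean intensity times E³ under matched imaging, with a no-primary gel to expose nonspecific binding.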